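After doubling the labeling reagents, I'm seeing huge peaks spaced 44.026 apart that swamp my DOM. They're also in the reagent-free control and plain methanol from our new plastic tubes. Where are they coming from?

They're almost certainly polyethylene glycol (PEG) or a related ethoxylated surfactant, most likely leaching from the new tubes. The 44.026 spacing is the PEG repeat, and seeing it without reagents clears the doubled labeling mix.

To confirm, run methanol straight from the bottle using clean glass, followed by the same methanol after 30 minutes in a new tube. Flush the system first so carryover doesn't mislead you.

- If only the tube methanol shows it, switch to glass baked at 450 °C for four hours, with PTFE-lined caps. Your old tubes are also fine if they give a clean blank.
- If both show it, try a fresh methanol lot, and check pipette tips and any glassware washed with detergent.
- If it persists with fresh solvent, it's in the instrument. Flush the syringe and line with water, isopropanol and methanol, then replace the tubing and clean the source if needed.

Remake affected samples from stock that never touched those tubes, because PEG follows DOM through most solid phase extractions, and blank subtraction can't restore suppressed signal. For irreplaceable samples, try LC to separate the oligomers, or negative mode if your products ionize there, since plain PEG responds much more weakly. Hold off judging the doubled reagents until you have a clean run.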